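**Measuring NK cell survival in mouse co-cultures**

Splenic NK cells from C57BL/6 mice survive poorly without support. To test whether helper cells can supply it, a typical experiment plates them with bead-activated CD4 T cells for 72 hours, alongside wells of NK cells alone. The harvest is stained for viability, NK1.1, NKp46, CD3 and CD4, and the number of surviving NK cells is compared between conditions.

Label the NK cells with CFSE before plating, and count live, dye-positive singlets expressing NKp46. Retain cells dim for CD3 or CD4, rejecting only those as bright as neighbouring T cells.

The customary CD3-negative gate is risky because NK cells can take up T cell surface proteins during contact. Survivors then disappear from the co-culture count alone, understating the support they received. This behaviour is known from limited human work, so test it in mice by comparing CD3 staining on labelled cells grown with and without T cells.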